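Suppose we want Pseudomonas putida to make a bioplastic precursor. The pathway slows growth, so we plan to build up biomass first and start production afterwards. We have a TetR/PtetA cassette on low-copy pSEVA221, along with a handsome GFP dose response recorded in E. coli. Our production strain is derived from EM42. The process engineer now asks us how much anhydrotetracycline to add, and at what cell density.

You will be tempted to hand over the E. coli curve with an allowance for leak. But that assumes we still have a switch. In this host, a cassette that behaved beautifully before can run almost flat out with no inducer, and low copy number won't protect you. For our combination, plan on about onefold induction. Our growth phase would already be a production phase.

So we measure first. Put the GFP version, with identical cassette and backbone, into both species. Give each either nothing or 0.5 µM inducer, and run cytometry at zero, one and two hours. Include cells carrying empty vector, because they show you what dark looks like. Now take the medians and divide induced minus empty by uninduced minus empty.

Two bright, overlapping peaks and a ratio near one mean that we must replace or retune the regulator. Separate peaks mean that we can titrate.

Why not simply abandon Tet? The evidence for this failure is narrow, and results vary among laboratories. Some cassettes with the very same name are inducible in P. putida. You have to test the one in your freezer.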